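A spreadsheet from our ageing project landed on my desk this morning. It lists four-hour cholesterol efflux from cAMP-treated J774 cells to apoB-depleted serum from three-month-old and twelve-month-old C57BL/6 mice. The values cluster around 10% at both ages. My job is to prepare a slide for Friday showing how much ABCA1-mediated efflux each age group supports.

The natural first move is to plot these values as ABCA1 efflux, as people often do with human serum. For mice, that would credit the transporter with far too much. I should expect roughly one of those ten points, perhaps zero to two, and even a human-sized share could be severalfold off. That estimate is tentative, so I'll request a rerun with and without cAMP and take the blank-corrected difference for each animal. Friday's slide will read, "Total efflux is shown. ABCA1's contribution is probably small and awaits measurement."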